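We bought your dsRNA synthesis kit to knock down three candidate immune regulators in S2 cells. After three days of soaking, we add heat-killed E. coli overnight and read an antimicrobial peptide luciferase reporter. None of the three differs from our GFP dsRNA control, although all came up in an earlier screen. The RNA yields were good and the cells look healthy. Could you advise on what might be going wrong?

The likeliest problem is insufficient knockdown, since good yields and healthy cells don't show that the dsRNA got in. I would run one plate with Relish dsRNA, GFP dsRNA and your candidates, each with and without bacteria, and measure the target transcripts by qPCR using primers outside the dsRNA region. Relish knockdown should largely abolish induction.

1. If Relish has little effect and transcripts remain high, check the RNA and its delivery. Confirm that both strands were transcribed and that a gel shows a clean band near the expected size. If it smears, remake it, and if needed reanneal at 65°C for 30 minutes with slow cooling. Serum reduces uptake, so soak a million cells with about 10 to 15 µg in serum-free medium for 45 to 60 minutes before restoring serum. If that fails, transfect the dsRNA or thaw fresh cells.

2. If the GFP control barely induces, the assay has too little range. Adding 1 µM 20-hydroxyecdysone about 24 hours before the bacteria often improves responsiveness considerably.

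3. If induction is strong and the knockdowns work, overnight stimulation may be saturating the reporter and hiding modest effects. Try a tenfold dilution series of bacteria, read at 6 to 8 hours as well as overnight, and choose a roughly half-maximal response. Normalise to a constitutive Renilla reporter.

4. If transcripts fall by 70 to 80 percent or more but nothing changes even at lower doses, the proteins may be long-lived. Extend the knockdown to five or six days, with a second dose on day three.

Should all of that check out, repeat the screen's exact cell line, reporter and stimulus with two non-overlapping dsRNAs per gene. The original hits may have been off-target effects or specific to those conditions.

For a quick visual check of uptake, add a well with Diap1 dsRNA, which should kill most cells within a few days.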